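A yeast biochemist naturally assumes that a plasmid's marker region merely permits selection. One common vector also carries a transfer RNA gene there, which reportedly hinders insertion of a cross-linking amino acid, so genuine protein contacts get missed.

Mouse breeders likewise trust a purchased model of slow retinal degeneration. An unscreened second mutation can speed the disease in some offspring, exaggerating the first mutation's effect. Both materials bring undeclared biology into the measurement.

**Exercise**

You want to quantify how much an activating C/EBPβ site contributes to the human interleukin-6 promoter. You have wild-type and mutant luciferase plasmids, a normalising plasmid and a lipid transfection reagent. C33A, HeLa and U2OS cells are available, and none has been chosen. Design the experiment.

**Solution**

Whichever line you pick, its unexamined defects will be scored as promoter behaviour. It stands where the vector and colony stood, and missing coactivators would make the site seem unimportant. With no proven defect to repair, compare backgrounds.

In papillomavirus reporters, C/EBPβ-site mutations that cut activity about fourfold in HeLa can leave it unchanged in C33A, possibly for lack of the remodellers BRM and BRG1. The evidence is mixed, and extension to interleukin-6 is only a suspicion. Check those proteins by immunoblot, then pilot your plasmids in each line beside a known activating-site mutant and its parent. Select a host in which that control loses activity, since stimulation by excess C/EBPβ does not prove that the site can work.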